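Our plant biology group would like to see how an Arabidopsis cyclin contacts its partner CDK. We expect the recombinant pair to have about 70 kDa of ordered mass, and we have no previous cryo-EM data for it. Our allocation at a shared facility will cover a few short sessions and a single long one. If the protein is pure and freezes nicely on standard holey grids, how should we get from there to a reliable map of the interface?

The usual approach is to pick the grid with the best ice and 2D classes and collect for days, but this never establishes whether you have enough viewing directions. Without them, Fourier space has gaps and your interface may be smeared.

Extreme preferred orientation is known in a small human complex, truncated CDK11B–cyclin L2–SAP30BP. Both the bias and the response to additives depend on the particle's surface, so treat it as a risk for your plant proteins and test for it.

Use your first short session to record 500 or more movies with live 2D classification and 3D refinement. Look at the angular distribution and directional Fourier shell correlation (FSC). If the views fill Fourier space, as even a full ring of side views does, proceed in plain buffer.

If they don't, one option is the 21-residue "cryo-peptide" published for the human complex. Order that exact peptide, since lookalikes cannot be assumed to work. Its contribution is uncertain even in the original system, so you need a control.

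Borrow the human recipe as a starting point. Bring your protein to about 0.4 mg/mL in 40 mM HEPES-KOH pH 7.9, 200 mM KCl and 2 mM MgCl₂. On ice, give one portion 200 µM peptide and leave another without. Put 4 µL on each plasma-cleaned UltrAuFoil R1.2/1.3 grid at 5 °C and 100% humidity, then blot for 1–2 seconds and plunge. Freeze two or more otherwise identical grids per condition in one sitting.

Next, take about 500 movies from each grid in comparable ice, and compare angles and directional FSC with particle counts matched. If you adopt the peptide, consider it when interpreting unassigned density. You may also need over ten thousand movies and further classification to recover rare views.

Book the long session with peptide only if those grids alone give adequate coverage. Prefer plain grids whenever they suffice, and if neither does, try tilting, detergent, a support film or a different construct first.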